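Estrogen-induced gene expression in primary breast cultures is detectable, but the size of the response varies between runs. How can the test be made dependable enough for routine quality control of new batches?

Test every new batch alongside an approved batch, using one large bank of cells from a responsive donor, and judge the relative response. This cancels much of the variation between runs.

- Fix passage, density and timing, keeping culture short because ER fades quickly.
- Deprive cells of hormones for 48 hours without phenol red, then treat triplicates for 24 hours with vehicle, 10 nM estradiol, or estradiol plus 1 µM fulvestrant.
- Pilot GREB1, PGR, TFF1, H19 and ESR1 in your bank, perhaps also on day seven, since the responding genes differ between labs. PGR usually rises, but flat PGR and TFF1 alone need not mean an unresponsive culture. Fix a panel of reliable responders and average their log fold changes, normalized to two stable reference genes.
- Set limits from 10 to 20 runs, and repeat any run whose reference fails.

Track vehicle expression too, since rising background can mimic a weak batch. If primary cells remain too variable, release reagent batches using T47D or MCF7 cells, with periodic primary confirmation.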